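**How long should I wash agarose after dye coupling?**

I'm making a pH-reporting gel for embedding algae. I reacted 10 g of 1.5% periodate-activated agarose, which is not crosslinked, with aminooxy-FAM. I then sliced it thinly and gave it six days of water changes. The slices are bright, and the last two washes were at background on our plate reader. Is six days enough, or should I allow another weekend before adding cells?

**Best answer**

Blank washes arise whenever dye leaves too slowly to detect, which can happen with plenty still inside. Periodate activates only agarose's chain ends, so bound label is scarce. Around half your signal could be mobile, and another weekend won't fix that. Dissolve the polymer instead, excluding light and using solvent-resistant filters.

1. Rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes.
3. Add acetone until solid stops forming. Filter, rinse with 100 mL acetone and soak overnight in another 200 mL.
4. Filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.

The evidence covers few measurements and dyes, so test your batch. Recast at 1.5% in boiling water, cover the set gel with water and bleach several 10 µm spots on a confocal. Record for 500 seconds, and once for 1–2 hours. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward. The plateau estimates the mobile fraction. An unpurified slice should recover, whereas purified gel should stay at zero. Otherwise, repeat the treatment.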